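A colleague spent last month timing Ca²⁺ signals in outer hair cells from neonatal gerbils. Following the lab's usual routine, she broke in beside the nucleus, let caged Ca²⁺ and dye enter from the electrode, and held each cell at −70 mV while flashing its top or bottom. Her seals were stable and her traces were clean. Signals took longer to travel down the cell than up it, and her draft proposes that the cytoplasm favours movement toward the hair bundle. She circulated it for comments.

The draft's conclusion is not yet supported, because the slow direction is also the direction toward the electrode. Whole-cell access exchanges native buffers for a steady supply of unphotolyzed cage, which chelates Ca²⁺. This arrangement can slow spread severalfold and make nearly equal speeds differ about twofold. A sink at the pipette is the likely explanation, although it is unproven. Patching at mid-cell would leave any such sink in the measured path.

The essential revision is to repeat the measurement with no electrode attached. She should dilute 4 mM DMSO stocks of NP-EGTA AM and Fluo-4 AM to 20 µM each in DMEM containing 250 µM sulfinpyrazone. After 40 minutes at 37°C and three L-15 rinses, the tissue should be imaged at once at room temperature. She can then flash either end and take speed as the slope of distance against half-rise time.

Because internal concentrations will be unknown, comparisons belong within a batch and between responses of similar size. Only an asymmetry that persists in intact cells should be attributed to the cytoplasm.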